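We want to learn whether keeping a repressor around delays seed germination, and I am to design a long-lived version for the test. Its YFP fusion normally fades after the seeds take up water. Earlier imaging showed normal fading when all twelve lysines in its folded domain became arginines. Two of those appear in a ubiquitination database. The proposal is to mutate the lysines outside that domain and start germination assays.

Twelve substitutions in one fold is a lot. One could be protective while the others cancel its effect, so the proposed construct might leave the controlling lysine intact. Normal germination would then tell me nothing about prolonged repression. I will first mutate the two database sites separately and together, compare brightness with wild type before fading begins, and score persistence across independent lines. I will check the old mutant's starting brightness too, since a dim start would further weaken that negative. Only a variant that demonstrably lingers goes into the germination assays.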